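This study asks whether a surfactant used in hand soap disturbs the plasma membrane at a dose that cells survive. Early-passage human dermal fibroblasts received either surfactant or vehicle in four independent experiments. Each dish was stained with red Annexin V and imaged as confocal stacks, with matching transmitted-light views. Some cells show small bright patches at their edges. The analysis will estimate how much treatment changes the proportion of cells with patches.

Annexin V patches arise where phosphatidylserine becomes accessible on the cell surface, as it can around a wound. In budding yeast, uninjured cells can also expose this lipid at bud scars, which makes it necessary to co-stain with Calcofluor white and exclude patches on chitin rings. Our cells are human fibroblasts, which have neither chitin walls nor bud scars. We will therefore use the ordinary count, with all surface patches eligible.

An analyst blinded to treatment will calculate 100 × (cells with at least one patch) / (all cells scored) for each dish. Lysed and uniformly stained cells will be recorded in their own category. We will take the surfactant-minus-vehicle difference within each experiment and report the mean of the four differences with its 95% confidence interval.

Replicatively senescent fibroblasts can show spots without deliberate injury, but these cultures are early-passage, and the vehicle dishes will supply their baseline. The result will be described as the change in the percentage of cells with local phosphatidylserine exposure at the time of staining.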